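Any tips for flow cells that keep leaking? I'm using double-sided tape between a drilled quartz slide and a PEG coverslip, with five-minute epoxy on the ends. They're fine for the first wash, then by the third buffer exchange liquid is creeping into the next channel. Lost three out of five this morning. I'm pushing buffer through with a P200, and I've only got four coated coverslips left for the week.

Most likely the tape isn't fully bonded, and pressure from the P200 is lifting it a little more with each exchange. Epoxy seals the ends but does nothing for the walls between channels. I'd make these changes, in this order:

1. Press the tape down properly. With the slide on a flat surface, rub the coverslip along each strip with a pipette tip until the contact turns evenly clear. Cloudy patches are air gaps. Use unwrinkled strips at least 3 mm wide, even if that costs you a channel.

2. Reduce the pressure. Put a drop on the inlet and draw it through with filter paper at the outlet. If you must push, take about ten seconds per 50 µL and don't wedge the tip into the hole.

3. Check for obstructions. Epoxy can wick in far enough to narrow the outlet, so let it thicken briefly before applying it, and keep tape clear of the holes. Allow at least 30 minutes before flowing, since five minutes is only the setting time.

4. Start with dry, clean surfaces. Let the coverslips reach room temperature before opening their tube, because tape grips PEG poorly even without condensation. Remove all old adhesive from reused quartz, and try a fresh roll of tape.

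Before using another coated coverslip, build a cell with plain glass. Run ten exchanges of dyed buffer through alternate channels, leaving their neighbours dry. Resistance from the first wash points to a blockage, while easy flow with sideways creep points to the bond. Once that cell holds, make just one with PEG and test it with clean buffer before adding sample.

If only the PEG version leaks, use two widely spaced channels with a dry gap between separate tape walls, and fill that gap with epoxy. A single channel with broad tape on either side is the safest fallback for this week's essential measurements.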